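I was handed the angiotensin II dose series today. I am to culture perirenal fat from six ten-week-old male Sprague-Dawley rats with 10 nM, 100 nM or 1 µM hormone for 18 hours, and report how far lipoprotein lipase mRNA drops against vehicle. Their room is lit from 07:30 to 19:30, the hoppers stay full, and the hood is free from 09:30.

Full hoppers won't be enough. The inhibitory signal needs phospholipase C β4, which runs high from mid-light to lights-off, hours after the night's eating. Starting at 09:30 would put me at an untested hour near lights-on, when this fat can ignore the hormone, and I could get a misleadingly flat curve. I'll add six hours to lights-on and begin euthanasia at 13:30, with chow available to the end. Since that window rests on little evidence, I'll first check suppression in fat taken at 07:30 against fat taken at 13:30.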